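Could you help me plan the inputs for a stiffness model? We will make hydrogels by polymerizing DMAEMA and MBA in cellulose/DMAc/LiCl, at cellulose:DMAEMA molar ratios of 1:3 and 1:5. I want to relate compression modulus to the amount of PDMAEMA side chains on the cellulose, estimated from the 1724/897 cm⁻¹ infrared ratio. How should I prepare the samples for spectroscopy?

Most people would scan the washed gel, but at your feeds its ester signal comes mainly from separate PDMAEMA microgel particles. Your model would count those as side chains.

Reserve some of each mixture before it meets water. Dilute it fivefold with DMAc/LiCl, centrifuge (1,448 × g, 10 minutes), and filter the supernatant (10–16 µm sinter). Precipitate the filtrate in water, wash, dry and scan. Expect a ratio some ten to twenty times smaller.

Enter that value as possibly grafted polymer, since bonding remains unconfirmed. Your compression specimens still contain the particles, so enter the unseparated ratio as a second variable for total PDMAEMA.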